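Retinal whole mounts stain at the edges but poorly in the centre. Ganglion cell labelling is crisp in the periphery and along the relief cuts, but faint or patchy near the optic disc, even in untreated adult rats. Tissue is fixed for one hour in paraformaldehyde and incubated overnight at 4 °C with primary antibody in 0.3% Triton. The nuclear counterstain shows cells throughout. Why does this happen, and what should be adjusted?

This is most likely poor antibody penetration. Residual vitreous, the inner limiting membrane and the thick central nerve fibre layer shield the cells, while cut edges let antibody in.

Peel the vitreous off thoroughly, especially around the disc. Then freeze the fixed retina in PBS with 0.5% Triton for 15 minutes at −80 °C, thaw and rinse. Block, and incubate free floating in primary with 1 to 2% Triton for three days at 4 °C, rocking. Give the secondary overnight, and leave fixation unchanged.

Try this on half a retina, with the other half on your current protocol. If the centre stays faint, check that your z-stack spans the ganglion cell layer there, then stain a central cryosection. Good labelling in that confirms an access problem, so try doubling the primary concentration.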